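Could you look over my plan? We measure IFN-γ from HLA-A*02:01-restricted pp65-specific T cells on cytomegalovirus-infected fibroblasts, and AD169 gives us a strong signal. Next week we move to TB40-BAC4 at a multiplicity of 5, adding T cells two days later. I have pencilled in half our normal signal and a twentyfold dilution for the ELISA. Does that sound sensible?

Assay those supernatants undiluted, because you may get only background. Although this virus lacks US2, US3 and US6, its US11 appears sufficient to hide the epitope, and IFN-γ pretreatment may not help. AD169 probably stays visible through its exceptional pp65 load, so you cannot scale from it. Run uninfected, peptide-loaded and AD169 targets alongside, diluting only the positive controls. Experience varies between labs, and engineered T cells cultured with targets from infection onward can respond to clinical-like strains. Before committing, pilot addition time, virus dose and effectors separately with one stock.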